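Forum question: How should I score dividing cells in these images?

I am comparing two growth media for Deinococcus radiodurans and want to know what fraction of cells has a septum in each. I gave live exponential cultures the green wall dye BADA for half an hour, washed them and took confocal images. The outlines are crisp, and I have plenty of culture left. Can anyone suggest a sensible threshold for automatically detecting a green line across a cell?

Best answer: The detail that matters is that BADA is your only stain. In live D. radiodurans, a half-hour pulse marks the peripheral wall and leaves septa essentially dark, even while they grow. Your detector would miss them in either medium if that pattern holds, and could count two sisters as one cell.

Stain again with a membrane dye included. Give the cells about 30 µM BADA for 15 minutes at 30 °C, add 15 µM Nile Red for 15 more, wash and image at once. Nile Red diffuses through membranes and shows every septum, so do your scoring in the red channel. View green separately, expecting an outline with no crossbar.

The evidence for this pattern is limited, and faint septal labeling is possible, so compare the channels in each medium.

Should you later want to know where the wall expands, let the washed cells double once. Provided BADA stays in place, comparing green and red-only lengths at the same cell stage separates peripheral growth from growth of the former septum.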